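A platelet researcher would naturally assume that any clot growth prevented by GsMTx-4, a blocker of force-sensitive channels, depends on those channels. Yet the peptide also inhibits P2X1, an ATP receptor that helps clots grow, so the estimate can be inflated. Blocking P2X1 in both groups first removes that confusion.

The broader difficulty is that one drug can move two contributors to a single readout. We ask users to keep this in mind with requests like the following.

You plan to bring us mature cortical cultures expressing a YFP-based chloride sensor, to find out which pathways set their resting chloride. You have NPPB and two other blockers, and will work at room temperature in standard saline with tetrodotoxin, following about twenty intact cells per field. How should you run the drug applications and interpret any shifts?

Each shift will tempt you to credit the drug's listed target alone. Your counterpart to P2X1 is the set of unblocked chloride routes, which are coupled to the blocked one through membrane potential. In hippocampal cultures, a channel blocker can actually raise chloride, probably by depolarizing cells and drawing chloride in elsewhere. We suspect the same in cortical cultures, where you could mistake it for acid quenching of YFP and discard a real response.

The platelet remedy doesn't transfer directly, because you have no single second receptor to block. Remove the inward gradient instead.

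First record a stable baseline in matched vehicle, and apply each blocker alone until the ratio settles, allowing three to four minutes for NPPB. Before assigning any rise to pH, repeat in about 8 mM external chloride, substituting gluconate. Influx should disappear, whereas a surviving rise points toward pH or optics. Substitution can itself alter pH, so bring a pH indicator too. Finally, book the patch rig and measure in current clamp whether each drug depolarizes your cells.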